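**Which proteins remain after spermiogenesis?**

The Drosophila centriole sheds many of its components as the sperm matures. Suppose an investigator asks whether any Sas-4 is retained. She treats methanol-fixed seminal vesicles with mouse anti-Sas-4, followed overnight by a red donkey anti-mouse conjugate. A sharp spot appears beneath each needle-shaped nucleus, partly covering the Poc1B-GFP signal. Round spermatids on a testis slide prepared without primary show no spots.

The telling detail is that the control cells are younger than the experimental cells. Most donkey and goat IgG secondaries bind at or beside the mature sperm centriole unaided, while early spermatids can remain unlabeled. The spot, including its overlap with Poc1B-GFP, could therefore appear without any Sas-4.

The staining should be repeated with an anti-mouse reagent that is itself an alpaca VHH nanobody or chicken IgY. Apply it overnight at 4 °C, give three five-minute washes in PBS containing 0.1% Triton X-100 and three in PBS, then counterstain and mount. Process mature sperm without primary in exactly the same way, and require an empty nuclear base at the same exposure. This check is essential because experience with these alternatives covers only a few conjugates.

Since the mouse primary is also IgG, a further slide should receive matched nonimmune mouse IgG. Retention becomes convincing when the spot passes both controls and is supported by fluorescently tagged Sas-4 or disappears from sperm lacking the protein.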